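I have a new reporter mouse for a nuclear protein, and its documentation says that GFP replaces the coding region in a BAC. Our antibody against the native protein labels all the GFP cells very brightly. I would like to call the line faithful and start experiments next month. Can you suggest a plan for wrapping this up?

First establish that the antibody is not staining the reporter itself. Supposed replacements can leave a native fragment fused to GFP, producing overlap even where expression is wrong.

Compare single confocal planes from carriers and noncarriers, looking for cytoplasmic staining that traces GFP. Sequence from the 5′ untranslated region into GFP, and check any in-frame residues against the immunogen. Express any fusion in other cells and stain them. If the antibody binds it, validate independently by comparing GFP in carriers and native protein in age-matched noncarriers against the same cell-type marker.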